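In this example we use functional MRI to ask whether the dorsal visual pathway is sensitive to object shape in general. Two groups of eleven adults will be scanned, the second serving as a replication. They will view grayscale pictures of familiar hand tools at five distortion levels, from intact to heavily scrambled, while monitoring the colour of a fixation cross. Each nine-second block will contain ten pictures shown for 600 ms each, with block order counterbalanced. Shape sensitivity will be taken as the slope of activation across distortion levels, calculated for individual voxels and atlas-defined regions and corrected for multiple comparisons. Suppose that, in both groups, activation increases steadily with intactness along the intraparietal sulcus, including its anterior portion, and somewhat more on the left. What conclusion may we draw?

Let's write down what changes as we go from scrambled to intact. The picture gains coherent shape, but it also becomes a recognisable tool, with a handle to grasp and a familiar action attached. Because every object is a tool, those properties rise together, and our slope cannot separate them.

How much could the action associations contribute? They would need to produce a graded response in these same regions, and that is quite plausible. Viewing tools engages the intraparietal sulcus, especially its anterior part and especially on the left, even without any movement. Recognition becomes easier across distortion levels and varies between pictures, so block averages could rise smoothly. Our predicted pattern is therefore just what tool-related processing could give, and it could account for much or all of the anterior effect. Posterior regions may well respond to shape itself, but these stimuli cannot establish that.

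We might hope that the fixation task protects us. It helps limit differences in attention, including the pull of intact pictures, but 600 ms is ample for recognising a tool, and a colour task does not switch off its action associations. The second group shows that the effect is reliable, while inheriting the same ambiguity.

We may conclude that intraparietal activation reliably increases with the intactness of tool pictures. We cannot conclude that the dorsal pathway is sensitive to shape in general. For that, we should apply the same five distortion levels to non-manipulable objects and unfamiliar shapes without obvious handles, matching low-level image properties, and compare slopes between categories in each region. Positive slopes for those stimuli would support general shape sensitivity, while slopes confined to tools would favour tool or action processing. The likeliest outcome is a mixture, with more general sensitivity posteriorly and a tool advantage in the left anterior sulcus.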